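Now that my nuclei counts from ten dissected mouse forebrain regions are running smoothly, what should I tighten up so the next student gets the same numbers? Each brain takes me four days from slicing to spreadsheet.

Tighten the dissection boundaries first, because that is where two careful people are most likely to differ. Make a photographic guide from your own slices, with each region outlined and its first and last slice tied to landmarks. State what happens to white matter and ambiguous edges. Have every slice photographed before and after cutting, every region weighed, and the leftovers kept in a remainder tube so that missing tissue can be traced.

Next, write down what your hands do automatically. Record fixation time, slice thickness, which homogenizer you use, buffer volumes, the number of rinses and how you judge that grinding is finished. A short video and pictures of underground, finished and overground samples help more than a stroke count. Have the student watch you once and note everything the protocol omits, including where it is safe to pause during the four days.

For counting, specify mixing immediately before each loading, a rule for nuclei touching grid lines, and a minimum of about 400 nuclei per sample across at least two loadings. Set a recount threshold from your own data, probably a disagreement of around 15%. Save annotated images showing what you accept as a nucleus, and as NeuN-positive if you stain for it. The spreadsheet should take raw counts and measured volumes, with locked formulas and your usual range for each region alongside.

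If you report absolute numbers, measure recovery too, since slicing and subdividing can lose a quarter or more of the nuclei while counts stay consistent. In a few mice, count one side's forebrain unsectioned, with matching outer boundaries, and divide by the other side's summed regions plus remainder. Multiply the regional counts by that factor, which assumes even loss, and keep the raw values. Have the student measure their own factor.

Test the handover in stages so that a mismatch doesn't cost four days. Start by both counting the same coded suspensions, then each grind matched pieces of tissue, and finally take one hemisphere each from two or three brains, swapping sides. Agreement within about 10%, with neither of you consistently higher, is a sensible target, though the smallest regions may be looser.

Before you leave, freeze aliquots of a well-counted fixed suspension in cryoprotectant at −20 °C and recount one after thawing to set its reference value. Running one with each brain will reveal counting drift when you're no longer there to compare.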